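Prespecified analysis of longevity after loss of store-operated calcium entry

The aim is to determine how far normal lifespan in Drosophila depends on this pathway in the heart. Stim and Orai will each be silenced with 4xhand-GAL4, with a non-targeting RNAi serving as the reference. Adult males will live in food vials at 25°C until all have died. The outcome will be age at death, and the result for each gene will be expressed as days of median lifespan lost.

Primary comparison. Knockdown and control males will both have their wings removed on the day of eclosion. With this driver, either knockdown leaves many adults with blistered or torn wings, and carrying them causes much of the early male mortality. An analysis of intact flies would charge those deaths to the heart.

Sampling. Each group will contain 20–30 males, at no more than ten per vial, in each of three independent survival curves. Deaths will be recorded and food replaced every three days.

Estimate. For each curve, the deficit is the control median minus the knockdown median, matched for driver and wing treatment. We expect less than half the deficit of intact flies, or roughly 12 days.

Attribution. The remainder is real, but clipping does not establish which tissue causes it. We will therefore repeat the assay with tinC-GAL4, which spares the wings and costs far less lifespan despite impairing contractility more. We will report the clipped deficits for both drivers and call the effect cardiac only where tinC-GAL4 also shortens life.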